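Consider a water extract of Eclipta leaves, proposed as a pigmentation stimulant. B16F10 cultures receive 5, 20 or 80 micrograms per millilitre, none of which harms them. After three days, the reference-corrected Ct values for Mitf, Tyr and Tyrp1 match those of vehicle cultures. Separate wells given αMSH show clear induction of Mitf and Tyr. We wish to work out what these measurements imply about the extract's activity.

Begin with a simplified model in which expression is f(gS + d). Here S is the αMSH signal, g is the cell's gain, and d is any direct drive from the extract. The function f stays at baseline below a threshold, then rises and saturates.

Keratinocytes provide S in skin, but in monoculture S is near zero. Expression reduces to f(d), and g disappears. An extract that only raises gain is therefore indistinguishable from an inert one. The positive control raises S, so its success says nothing about the extract's effect on g.

A saturating S also hides g. It follows that the most informative S lies just below threshold, where extra gain produces a visible response. Locate it by titrating 0.02 to 20 nM αMSH and choosing the largest dose with baseline transcripts, tyrosinase activity and melanin. An initial estimate is 0.2 nM.

Separating gain from direct drive then requires four groups at each extract dose: vehicle (V), extract (E), low αMSH (P) and both (EP). Apply treatments simultaneously in phenol red-free medium with matched solvent, and isolate RNA at 72 hours. Include 20 nM αMSH, which should induce Mitf and Tyr, though not necessarily Tyrp1. Reduce the low dose if P departs from V.

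With ΔCt defined as target Ct minus reference Ct, the two effects are:

A = ΔCt(E) − ΔCt(V)

B = ΔCt(EP) − ΔCt(P)

The fold changes are 2^(−A) and 2^(−B). The difference B − A is the interaction, tested by two-way ANOVA on ΔCt. If A is near zero, B is negative and the interaction is supported, the extract is a potentiator.

Since RNA is not pigment, verify dose-dependent effects with low αMSH present. Measure L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, each corrected for extract blanks and protein.

The model shows how an effect can be missed. Experimental support is sparse, so only the retest can decide this case, and it cannot establish efficacy in human skin.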